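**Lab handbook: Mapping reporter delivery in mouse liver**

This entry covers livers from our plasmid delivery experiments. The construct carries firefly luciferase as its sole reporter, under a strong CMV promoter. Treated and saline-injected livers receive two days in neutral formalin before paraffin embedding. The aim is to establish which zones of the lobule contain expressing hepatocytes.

Immediate immunostaining can be wasted effort when cells are full of TagGFP2 or mScarlet, which may still glow after simple dewaxing and mounting. That survival is inconsistent across labs and needs checking against a stained neighboring section. Luciferase, however, makes light through an enzymatic reaction and is not a fluorescent protein. There is no reporter fluorescence to preserve, so stain as usual.

1. Section treated and saline livers together, because the saline tissue will reveal nonspecific staining.
2. Deparaffinize and bring the slides to water so that aqueous reagents can penetrate.
3. Perform the retrieval recommended for the antibody, since formalin masks epitopes.
4. Block, then incubate with an anti-luciferase antibody validated for paraffin. Omit the primary on one slide to expose background from the detection reagents.
5. Wash, add the labeled secondary, wash again and counterstain, so that positive cells can be placed relative to portal tracts and central veins.
6. Photograph all slides with fixed settings, which makes the comparison with controls fair.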